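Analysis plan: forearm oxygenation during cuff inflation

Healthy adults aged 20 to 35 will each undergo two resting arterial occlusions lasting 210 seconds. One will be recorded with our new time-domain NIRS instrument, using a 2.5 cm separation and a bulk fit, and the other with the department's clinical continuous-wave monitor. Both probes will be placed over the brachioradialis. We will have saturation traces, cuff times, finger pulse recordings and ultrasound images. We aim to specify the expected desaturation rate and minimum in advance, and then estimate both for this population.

1. We will set expectations separately for each instrument, because this choice can change the predicted slope more than twofold. With about 4 mm of fat, the time-domain trace should start near 70% and lose about 4 percentage points per minute, typically 3 to 5. A clinical continuous-wave monitor may lose around 11. We will not transfer that rate, derive one from oxygen consumption, or assume that deeper sensing means faster desaturation, since each reading depends on its sampled volume and algorithm.

2. We will predict the minimum as baseline minus rate times duration. For the time-domain instrument, 70 − 4 × 3.5 gives 56%, provided the early slope continues. Recovery should run at about 1 point per second and then overshoot.

3. We will pilot both devices and revise these expectations before enrolment. Support for them is limited to few instruments, and other continuous-wave models may not read steeper. Release will remain timed, as reaching 40% could take over seven minutes.

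4. We will mark the probe site and record fat thickness, because even neighbouring forearm muscles can desaturate at different rates.

5. We will accept an occlusion when the finger pulse disappears. A gentle decline alone will not justify exclusion.

6. We will fit desaturation over the first 60 seconds and reoxygenation from release to the baseline crossing, and take the observed minimum from each trace.

7. We will flag readings at a device's reporting limits, such as 15% or 95%, which can distort the minimum and overshoot area.

8. We will align the traces at inflation and plot the difference between devices against their mean throughout the test. Similar baselines or a small average bias can conceal disagreement that varies with saturation and that no constant offset removes. Results will stay separate unless agreement holds across the range, and neither device will be treated as a gold standard.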